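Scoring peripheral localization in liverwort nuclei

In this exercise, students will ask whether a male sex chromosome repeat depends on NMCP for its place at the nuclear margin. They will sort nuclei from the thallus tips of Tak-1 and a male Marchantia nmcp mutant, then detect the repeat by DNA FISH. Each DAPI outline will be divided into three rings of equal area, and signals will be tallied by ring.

Most workers would begin with their standard formaldehyde fixative. It serves for Tak-1 alone, but masks the repeat in the mutant, for reasons still unresolved. There would be nothing to tally.

Instead, immerse both sets of tips in 0.1% formaldehyde, which allows detection in each. Mix 125 µL of 16% stock with buffer to reach 20 mL, and keep timing and temperature uniform. Score intact nuclei and record how often they carry signal. Where a mutant preparation remains unlabelled, withhold any claim of sequence loss and probe chromosome spreads.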